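Some measurements are so easily satisfied that a badly weakened system passes as healthy.

In one protein interaction assay, bacteria turn blue when two proteins bind. Membrane-anchored proteins can give full colour despite mutations that loosen their grip, possibly because neighbouring proteins hold them together, or because confinement makes feeble binding sufficient.

In immunology, cells can lose some of the surface molecules that present antigen and still excite T cells normally when supplied with ready-made peptide. A generous dose probably saturates the response. In each case, what survives appears to cover for what is lost.

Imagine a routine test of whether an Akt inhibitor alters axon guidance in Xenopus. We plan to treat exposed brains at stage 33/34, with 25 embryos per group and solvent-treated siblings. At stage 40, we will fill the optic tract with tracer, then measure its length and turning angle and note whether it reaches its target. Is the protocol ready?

Here too, a working remnant could supply the entire signal. Axons that complete the route, like the lingering protein contacts or display molecules, can make everything look normal, and Akt would seem irrelevant to guidance.

The protocol needs another measurement, because inhibiting this pathway stalls many axons at the mid-diencephalic turn while others pass correctly. Fix landmarks and rules for tract edges in pilot controls. Then, on blinded side views of all well-filled brains, divide the greatest width beyond the turn by the width at the turn. Make this the primary test for stalling, expecting about 1 in controls and roughly half that with effective inhibition.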